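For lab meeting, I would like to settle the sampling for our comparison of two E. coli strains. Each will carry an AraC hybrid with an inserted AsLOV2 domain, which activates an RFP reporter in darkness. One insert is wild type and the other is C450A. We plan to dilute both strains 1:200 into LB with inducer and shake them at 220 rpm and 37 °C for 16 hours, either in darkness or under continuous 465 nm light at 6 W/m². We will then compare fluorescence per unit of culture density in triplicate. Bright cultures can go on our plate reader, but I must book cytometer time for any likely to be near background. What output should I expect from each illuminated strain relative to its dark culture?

Wild type is the easier prediction. Blue light drives formation of the cysteine-flavin adduct and releases the Jα helix, so our dark-active hybrid should turn down. C450A cannot form that adduct, which suggests it should stay bright.

Could wild type stay bright too? Dense LB cultures attenuate blue light, but ours start dilute and are well mixed. Any RFP carried over is diluted by regrowth from 1:200. Conversely, could light dim both strains nonspecifically? RFP absorbs weakly at 465 nm, 6 W/m² is modest, and dividing by density handles small growth differences.

What we haven't established is that losing the adduct makes this protein blind. C450A still binds FMN, which still absorbs blue light. Without the cysteine, the flavin can be photoreduced to the neutral semiquinone. That protonates N5, just as adduct formation does, and can trigger the same conformational signal.

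Do our conditions exclude that? A brief pulse might, but we are illuminating for 16 hours in a reducing cytoplasm. Oxygen will also fall as the cultures thicken, even with shaking, which would slow reoxidation. An inefficient reaction could therefore hold much of the mutant in a lit-like state while most of the RFP would otherwise be made. Nothing we know about this hybrid tells us how far that would go.

So I expect illuminated wild type to fall well below its dark culture, possibly to background, and I'm fairly confident of that. I also expect illuminated C450A to fall, probably less, although it could approach wild type. I'd put a substantial drop at somewhat better than even, since I'm inferring it from flavin chemistry.

We should book the cytometer for the illuminated triplicates of both strains, and run their dark partners in the same session so that each ratio comes from one instrument. A few extra tubes will give us a usable comparison whether or not C450A behaves as a dark-locked control.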